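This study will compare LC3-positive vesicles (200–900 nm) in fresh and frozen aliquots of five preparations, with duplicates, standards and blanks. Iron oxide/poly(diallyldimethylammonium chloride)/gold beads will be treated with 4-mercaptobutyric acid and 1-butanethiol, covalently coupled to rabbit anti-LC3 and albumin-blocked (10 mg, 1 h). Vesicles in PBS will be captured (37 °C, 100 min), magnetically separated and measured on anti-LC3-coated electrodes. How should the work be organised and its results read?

My first concern is timing, because fresh and frozen aliquots of one preparation are naturally measured on different days. If the beads or electrodes drift, that could look like a storage effect. Standards on each run should handle this, provided they don't deteriorate alongside the samples. I'd use one bead batch and one electrode batch, with single-use standard aliquots that all have the same freezing history. Remaining drift should then be small beside a substantial storage loss.

Next I wonder what freezing does to the thing being measured. Vesicles of 200–900 nm in PBS can rupture, aggregate or stick to the tube. Losses would lower the signal, while fragments or newly exposed internal LC3 could maintain or raise it. Those changes are part of the storage effect under study, so they don't undermine the comparison. They do mean that an unchanged signal alone wouldn't prove the vesicles were intact, and I'd add particle sizing if that claim were needed.

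I also consider whether the charged polymer or butanethiol could bind vesicles nonspecifically. The gold, carboxylated thiol and albumin should limit this, and it would have to be a sizeable share of the signal to matter. One comparison with control IgG beads would be enough to check.

I'd go ahead, splitting each preparation into matched aliquots in low-binding tubes, measuring one promptly and freezing the other at −80 °C for a fixed period. After a single, consistent thaw, I'd use identical volumes and capture conditions, without readjusting for particle count, which could hide losses. I'd average the duplicates, convert using that run's curve, and report the five frozen-to-fresh ratios with their mean and interval. Ratios within a preset margin, say 20% of one, would support freezing for this assay. Consistently lower ratios would mean loss of detectable LC3-positive material, and higher ones would suggest fragmentation or epitope exposure.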